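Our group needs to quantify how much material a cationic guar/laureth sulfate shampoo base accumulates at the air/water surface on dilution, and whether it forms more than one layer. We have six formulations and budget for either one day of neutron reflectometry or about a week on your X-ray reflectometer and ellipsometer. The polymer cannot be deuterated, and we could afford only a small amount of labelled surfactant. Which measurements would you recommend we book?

Book the week of ellipsometry and X-ray reflectometry. Six formulations at several dilutions, with slow adsorption, would overwhelm one neutron day, and neither technique needs labelling.

Spend two days on ellipsometry, screening perhaps four dilutions spanning the onset of cloudiness, plus polymer-free controls. This estimates the total adsorbed amount. Then use X-rays on the most interesting samples, where fringes or Bragg peaks would reveal extra layers, keeping a day for repeats. Standardise water hardness, mixing and surface age, since all affect accumulation.

Neither method cleanly separates guar from surfactant, and X-rays can miss very hydrated polymer. If that split is essential, choose neutrons for two or three formulations, using labelled surfactant on air-matched water and ordinary surfactant on D2O. Match its ethoxylation to your commercial grade.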